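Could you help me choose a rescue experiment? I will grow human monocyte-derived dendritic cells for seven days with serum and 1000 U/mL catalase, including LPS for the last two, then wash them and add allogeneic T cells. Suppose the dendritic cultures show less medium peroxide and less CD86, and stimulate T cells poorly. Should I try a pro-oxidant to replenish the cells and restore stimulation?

Replenishing assumes a shortage, yet this treatment raises the cells' oxidant signal about 60% even as medium peroxide falls by a third. Suppressing their oxidants actually raises CD86. Set up donor-matched cultures with and without catalase, each receiving vehicle, 20 nM MitoQ or 10 µM diphenyleneiodonium. On day 7, measure supernatant H₂O₂, cellular CellROX, CD86 and viability, then wash and test stimulation. If a compound reduces CellROX and counteracts the stimulation defect in viable cells, count intracellular oxidants as contributing to it. Make this your rescue experiment and shelve the pro-oxidant.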